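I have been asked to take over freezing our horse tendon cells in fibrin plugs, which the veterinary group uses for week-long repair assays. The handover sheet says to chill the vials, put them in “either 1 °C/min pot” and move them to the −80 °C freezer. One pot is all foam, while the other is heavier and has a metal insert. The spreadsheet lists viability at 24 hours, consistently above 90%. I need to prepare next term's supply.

Only one pot has a metal insert, so I doubt that they lose heat alike. A shared rating can conceal something like a threefold gap in cooling time. The spreadsheet does not reassure me, because it stops before delayed death or failed growth would show.

I cannot condemn the lighter pot on appearance, though. I will give each a dummy vial with our working volume of medium and a logger probe suitable for −80 °C. With normal loading, sealed lids and the usual chilling step, I will record every minute to a plateau, about four times each. My rate is 30 divided by the minutes between −10 and −40 °C. Anything well above 1 °C/min means more insulation or mass and another measurement. Afterward, I will specify the pot, load, starting temperature and shelf.

I do not know how sensitive tendon cells are. I will therefore compare thawed and unfrozen sister plugs at 24 and 96 hours for death, spreading, VEGF release and cell number. Fibrin contracts, so I must multiply density by plug volume before calling anything growth.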